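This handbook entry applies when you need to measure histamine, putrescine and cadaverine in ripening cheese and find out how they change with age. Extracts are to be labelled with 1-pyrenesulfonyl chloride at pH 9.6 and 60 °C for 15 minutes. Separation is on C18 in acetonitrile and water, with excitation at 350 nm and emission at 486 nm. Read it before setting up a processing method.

1. Inject each amine individually. Putrescine and cadaverine give one peak each, but histamine gives three that lie far apart, so a mixture alone invites wrong assignments.

2. Compare two histamine concentrations with a reagent blank over the full gradient. Peaks that rise in proportion and are missing from the blank come from the standard.

3. Confirm [M+H]+ at m/z 640–641. All three have this doubly labelled mass, which distinguishes them from partly labelled material.

4. Separate cadaverine from the final histamine peak, aiming for a resolution of at least 1.5. They are close enough for one to contribute area to the other.

5. Compare each peak's fraction of the histamine total in standards and spiked cheese. Summing gives linear calibration, but it may or may not improve on one peak, and could be biased if the fractions shift and the peaks respond unequally.

6. Compare calibration slopes in solvent and cheese extract, and use standard addition if they differ. Fish matrix alters these slopes, and cheese needs its own check.

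7. If the fractions agree, quantify histamine from its summed areas in both standards and cheeses, so that both are measured alike.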